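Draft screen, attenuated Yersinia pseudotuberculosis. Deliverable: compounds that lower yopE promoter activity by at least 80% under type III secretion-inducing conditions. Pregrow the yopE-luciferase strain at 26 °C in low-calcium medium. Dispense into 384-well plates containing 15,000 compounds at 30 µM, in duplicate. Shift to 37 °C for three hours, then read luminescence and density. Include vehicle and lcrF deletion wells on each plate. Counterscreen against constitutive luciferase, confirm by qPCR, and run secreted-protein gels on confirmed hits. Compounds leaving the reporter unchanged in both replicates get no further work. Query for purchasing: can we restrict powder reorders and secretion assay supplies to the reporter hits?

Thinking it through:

What could a compound do in these wells and still be wrongly discarded? It could block secretion while leaving the yopE promoter active. Would that be a loss? Not for this deliverable, which is lower promoter activity. Many secretion blockers should score anyway, because Yersinia that cannot export the negative regulator LcrQ keep yop transcription low.

Could leftover luciferase hide a true inhibitor? That would matter if the cells entered the plate already bright. But they grow at 26 °C, where little LcrF is made, even in low calcium. They meet the compound before the temperature shift. So most of the signal must be made in its presence, and an 80% drop should be visible. The lcrF deletion wells show the floor on every plate.

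Could a compound stabilize luciferase and mask its own effect? It could, but it would have to offset a fivefold fall in expression to look unchanged. I expect that to be rare. What about compounds that never enter the cell or are pumped out? If they leave the promoter active at 30 µM, they fail the stated goal. A missed transfer is unlikely to strike both replicates.

What gets wrongly carried forward? Toxic compounds, luciferase inhibitors and colored compounds can all dim the light. Density alone is an imperfect guide, since active secretion itself restricts growth. But the constitutive counterscreen catches general dimming, and qPCR checks the transcript directly. These false hits cost a few powders at worst.

Does any later step need a compound that left the reporter unchanged? I find none. The gels only characterize confirmed hits, so I am confident the selection matches the goal. Yes, restrict powder reorders and secretion assay supplies to the reporter hits and their usual controls, and run the screen as drafted.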